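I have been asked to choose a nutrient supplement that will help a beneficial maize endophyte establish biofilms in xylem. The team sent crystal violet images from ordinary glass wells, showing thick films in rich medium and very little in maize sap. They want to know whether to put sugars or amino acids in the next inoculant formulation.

Either choice assumes hunger, but bare glass lacks the vessel's cellulose, so attachment could be the limitation. I will first coat glass overnight at 37°C with carboxymethyl cellulose–dopamine (20 mg/mL in water, plus 20 µL of 1 M NaOH per mL) and rinse three times. Then I will compare growth and stained area in sap on coated and bare glass, subtracting cell-free blanks. Evidence for this coating is limited, but coverage could climb severalfold. If it does, supplements may be unnecessary, and any screening belongs on coated glass.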